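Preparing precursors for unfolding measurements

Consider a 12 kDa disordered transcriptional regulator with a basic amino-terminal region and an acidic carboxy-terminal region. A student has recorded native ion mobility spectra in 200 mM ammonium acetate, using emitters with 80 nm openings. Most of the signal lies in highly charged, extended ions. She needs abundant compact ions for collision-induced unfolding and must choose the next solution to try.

Such spectra form when electrospray traps solution conformations, with open chains acquiring more charge. Attraction between this protein's ends favours compaction, and every dissolved salt weakens that attraction. Adding NaCl, which can make folded proteins appear smaller, should therefore deplete the desired ions. Sodium adducts compensate very little.

Rank solutions by ionic strength, I = ½Σcᵢzᵢ², where cᵢ and zᵢ are each ion's concentration and charge. Volatile ions count, so the present value is 200 mM. **Start near 20 mM ammonium acetate without NaCl**, if the protein remains soluble. Assess other buffer chemistries separately.

Keep emitter size and gentle source settings fixed. Weight each charge state's area-normalised cross-section distribution by its share of the intensity, sum them, and compare means and compact fractions across replicates. Then choose an intense, low-charge precursor with compact mobility.

The supporting evidence covers one protein and no unfolding curves. Check that cross sections barely depend on adduct count and that a folded control does not expand with salt. Interpret differences as relative population shifts.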